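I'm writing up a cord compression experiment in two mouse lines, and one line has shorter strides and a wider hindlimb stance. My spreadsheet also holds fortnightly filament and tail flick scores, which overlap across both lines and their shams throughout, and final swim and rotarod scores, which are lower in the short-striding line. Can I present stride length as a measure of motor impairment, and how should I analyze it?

Footfalls reflect both what an animal can do and what hurts. They can reverse a motor ranking when one group is more sensitive and guards its paws despite preserved strength. Your lines match each other and their shams on touch and heat throughout, so that explanation has no support, and swimming and rotarod agree with the walkway.

Go ahead and present the gait difference as motor impairment. Average the runs within each mouse, then test whether the effect of compression relative to sham differs between lines, accounting for repeated sessions. Report effect sizes with confidence intervals.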